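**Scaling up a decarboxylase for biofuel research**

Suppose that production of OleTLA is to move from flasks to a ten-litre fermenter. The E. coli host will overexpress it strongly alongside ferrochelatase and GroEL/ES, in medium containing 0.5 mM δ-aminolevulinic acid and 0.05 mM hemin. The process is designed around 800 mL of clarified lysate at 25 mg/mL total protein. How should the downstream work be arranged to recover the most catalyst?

Only about half of the OleTLA made under these conditions carries heme, because the host's supply cannot keep pace with expression. Growing more cells and purifying promptly simply gives more of the same mixture.

The remedy belongs between clarification and chromatography. Add 0.02 mg hemin per mg total lysate protein and incubate for 16 hours. Here, 800 mL × 25 mg/mL gives 20,000 mg of protein, requiring 400 mg of hemin. The enzyme then purifies active and about three quarters occupied, with a heme-bound yield around 1.5 times that of direct purification.

The extra heme could be seated in previously empty pockets, forming true holoenzyme, or stuck elsewhere on the protein. Proper seating is the likelier explanation, though some of each is possible. A pyridine hemochromagen assay counts both, so activity per heme belongs among the batch measurements.

Further hemin treatment after purification does not increase loading. The process should therefore include one 16-hour hold with 400 mg of hemin, ahead of the first column.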